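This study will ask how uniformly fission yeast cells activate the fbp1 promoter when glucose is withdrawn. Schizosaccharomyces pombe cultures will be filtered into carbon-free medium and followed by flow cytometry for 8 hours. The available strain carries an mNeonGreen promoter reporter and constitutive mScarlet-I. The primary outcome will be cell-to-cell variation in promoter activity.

We will use a revalidated mScarlet-I reporter, dividing each cell's red height by forward-scatter height, if controls show green alone becoming dim or uneven. That readout has precedent but no accuracy comparison with green/red. In budding yeast BY4741, abrupt carbon withdrawal dims constitutive mNeonGreen unevenly and spares mScarlet-I, creating false variation. To check fission yeast, three cultures expressing both from matching constitutive promoters will be sampled at 0, 4 and 8 hours alongside washed glucose controls. Should red stop following size, we will accept neither measure. Should green/red remain one narrow, unshifted peak, we will retain it.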